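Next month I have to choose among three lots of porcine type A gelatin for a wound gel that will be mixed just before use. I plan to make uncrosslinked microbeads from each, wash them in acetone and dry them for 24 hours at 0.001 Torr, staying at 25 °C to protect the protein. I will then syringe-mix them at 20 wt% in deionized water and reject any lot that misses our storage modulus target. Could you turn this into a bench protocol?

The most important change is to dry the beads in air. Staying at 25 °C does not prevent high vacuum from slowing their wetting: expect water to take around six times as long to enter the powder. Beads that hydrate slowly also gel late, so you could reject all three lots even though each would meet your target when air-dried.

1. Lay the washed beads out thinly with good ventilation, at atmospheric pressure. Give them 24 hours at 25 °C and about 25% relative humidity.
2. Close the containers without using vacuum to finish. Residual acetone matters in a wound product, so assay it on a separate portion.
3. Fill one syringe with 400 mg of beads and another with 1.6 mL of deionized water.
4. Remove trapped air and connect the pair. At 25 °C, pass the contents across and back 100 times, taking one second per round trip.
5. Without waiting, measure the storage modulus between parallel plates at 25 °C, 1 Hz and 0.5% strain.

Keep bead size, trapped air, cycle count and time in water alike for all three lots. Size deserves a check, because a batch near 30 µm can give a gel several times softer than one near 13 µm, although differences in the spread of sizes may contribute to that gap.

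You can still use any beads that do get vacuum-dried. At step 3, combine them with the water in one syringe and leave them for 60 minutes at room temperature, then carry on. They will reach about the same stiffness as air-dried beads soaked for that long, so compare them only with other soaked samples.

Your users will not have an hour to wait, so choose the lot on the results from air-dried beads mixed immediately.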